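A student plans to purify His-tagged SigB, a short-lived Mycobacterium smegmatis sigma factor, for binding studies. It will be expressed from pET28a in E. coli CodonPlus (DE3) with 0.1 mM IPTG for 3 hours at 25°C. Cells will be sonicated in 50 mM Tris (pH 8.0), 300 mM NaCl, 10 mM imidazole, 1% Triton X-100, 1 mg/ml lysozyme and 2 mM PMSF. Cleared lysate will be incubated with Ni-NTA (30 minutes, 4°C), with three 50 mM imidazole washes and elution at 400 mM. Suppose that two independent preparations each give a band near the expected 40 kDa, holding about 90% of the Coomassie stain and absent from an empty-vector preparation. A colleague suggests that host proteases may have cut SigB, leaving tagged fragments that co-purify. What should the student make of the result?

I first ask what the empty-vector comparison leaves unmatched. It accounts for ordinary nickel-binding host proteins, but it contains no SigB to cut, so it cannot exclude tagged fragments. For that I have to look at size. Substantially shortened fragments would run below the main band, and everything outside that band totals only about 10% of the stain. A trim of a few residues could hide within it, but nothing here points to one. Rapid turnover in M. smegmatis need not carry over to E. coli, and brief, cool expression, PMSF and a quick cold binding step all limit cleavage.

I also wonder about host proteins that appear only when SigB is present, such as chaperones or RNA polymerase. DnaK and GroEL run much higher, and although the polymerase alpha subunit is near this size, it would bring conspicuous large subunits with it. Neither could plausibly account for 90% of the stain at 40 kDa.

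I would therefore read this as a reproducible preparation of essentially full-length His-tagged SigB, roughly 90% pure, with fragments at most a minor component. The student can exchange it into the assay buffer to remove imidazole and residual Triton, and proceed to the binding studies.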